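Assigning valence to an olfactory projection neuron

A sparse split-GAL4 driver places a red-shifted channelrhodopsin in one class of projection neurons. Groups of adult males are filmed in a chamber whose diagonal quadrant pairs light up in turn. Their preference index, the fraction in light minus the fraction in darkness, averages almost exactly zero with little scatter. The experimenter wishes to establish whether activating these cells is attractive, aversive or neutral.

The usual first move is a one-sample test against zero, followed by a verdict of neutrality. Yet empty split-GAL4 controls bearing the effector can consistently prefer red light, even where empty conventional GAL4 controls do not. Instead, cross the matching empty split driver to the same effector, test both genotypes in alternation under identical conditions, and estimate experimental mean minus control mean with a confidence interval. Were the control at +0.3, these males would show an effect of −0.3, indicating avoidance. Evidence on the offset's generality is sparse, so always measure it locally.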